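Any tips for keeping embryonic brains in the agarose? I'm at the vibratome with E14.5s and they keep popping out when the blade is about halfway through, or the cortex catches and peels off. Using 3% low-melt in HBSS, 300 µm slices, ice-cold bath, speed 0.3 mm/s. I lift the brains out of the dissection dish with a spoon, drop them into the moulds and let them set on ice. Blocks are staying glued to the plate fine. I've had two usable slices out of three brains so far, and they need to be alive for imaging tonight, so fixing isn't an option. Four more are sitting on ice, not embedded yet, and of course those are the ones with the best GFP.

Most likely the spoon is carrying over a film of HBSS, which stops the agarose gripping the brain. Wick off the liquid with the corner of a tissue, without touching the cortex, then move the brain into a dish of molten agarose at about 37°C. Roll it gently for 30 to 60 seconds, transfer it to fresh agarose in the mould, and swirl again before orienting it. Only then put it on ice, until completely firm. Use a few millilitres for that rinse, because a cold brain and spoon can gel a small volume before it coats the tissue.

The cortex peeling also suggests leftover meninges, which snag on the blade and drag tissue with them. Under the dissecting scope, remove loose membranes, especially at the midline and underneath. If you're imaging radial glia or migration, leave the pia over your region so the endfeet survive. Have a look at a failed block: a smooth, wet socket points to buffer, while a strand pulling ahead of the blade during cutting points to meninges.

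Your 3% agarose and 300 µm thickness are fine. Fit a fresh blade, slow to about 0.1 to 0.15 mm/s and use around 1 mm amplitude if it's adjustable. Leave 2 to 3 mm of agarose around the brain, and trim the block with a broad base so it can't flex.

Embed just one first, using any leftover tissue or the dimmest of the four, and keep the others in cold, preferably oxygenated buffer. If it starts lifting, stop, free it gently and re-embed it. If it holds but tears, go to 350 or 400 µm. Keep any intact slices that fall out of their agarose, as they can still be imaged in collagen or under a slice anchor.

Should the vibratome still fail, hand-cut coronal slices of cortex with a microknife in cold HBSS. Either way, give them an hour or so in medium at 37°C before imaging tonight.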